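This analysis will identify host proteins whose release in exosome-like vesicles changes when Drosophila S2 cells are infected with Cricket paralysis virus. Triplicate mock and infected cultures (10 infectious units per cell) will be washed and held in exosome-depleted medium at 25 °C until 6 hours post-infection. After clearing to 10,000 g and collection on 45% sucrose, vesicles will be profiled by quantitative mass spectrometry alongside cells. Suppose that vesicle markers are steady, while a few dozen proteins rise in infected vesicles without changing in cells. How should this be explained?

Because this virus eventually lyses S2 cells, I would first consider whether you are collecting debris. Vesicles hold so little of a culture's protein that even modest lysis could matter. However, six hours is early in this infection, when cells are making virus but are generally still intact, with substantial lysis coming later. Your wash removes earlier debris, and the 10,000 g spin removes large fragments. Rupture should also raise hundreds of abundant ribosomal, cytoskeletal and organelle proteins together. A few dozen changes against steady markers fit that poorly, and dye exclusion at harvest would readily confirm integrity.

Virions could also accompany the vesicles, but free particles are denser than 45% sucrose and tend to enter the cushion while vesicles remain at the interface. These small, nonenveloped capsids are unlikely to carry dozens of host proteins anyway, although some virus may be inside vesicles.

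Unchanged cellular levels are no contradiction. Only a small fraction of most proteins is exported in six hours, so moving from, say, 0.1% to 0.5% gives a fivefold vesicle increase with no measurable cellular depletion. Host translation shutoff also makes redistribution of existing protein more plausible than new synthesis.

The likeliest explanation is that infection selectively changes which host proteins intact cells release with exosome-like vesicles, while overall vesicle output stays similar. That could reflect altered cargo loading or an increased minor vesicle population. Treat these proteins as candidates for infection-dependent sorting, and use protease protection if you want to establish which are inside the vesicles.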